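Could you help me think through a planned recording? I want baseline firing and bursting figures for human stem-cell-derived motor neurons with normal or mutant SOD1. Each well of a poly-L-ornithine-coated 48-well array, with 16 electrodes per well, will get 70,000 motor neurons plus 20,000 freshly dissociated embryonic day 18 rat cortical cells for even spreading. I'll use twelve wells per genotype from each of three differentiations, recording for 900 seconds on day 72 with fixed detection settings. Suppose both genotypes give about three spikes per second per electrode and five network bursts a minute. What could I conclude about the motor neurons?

The first thing to work out is which cells can produce the spikes. Astrocytes will grow from the rat preparation and do have electrical activity, but their voltage changes are slow, lasting hundreds of milliseconds to seconds, and are largely removed by spike filtering. They are not a credible source of three millisecond-scale spikes per second.

The larger concern is that freshly dissociated E18 cortex is mostly neurons, since cortical astrocyte production largely comes later. At a rough 80%, you are adding 16,000 rat neurons to 70,000 human cells, or nearly one neuron in five. Nothing described removes them, and neuronal medium with glial support should keep many alive. Even a quarter surviving leaves about 4,000, enough to form a bursting network.

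Compare that with your signal. Three spikes per second on 16 electrodes is 48 per second per well, which a few dozen nearby neurons firing at one or two hertz could supply. Rat cortical cultures typically develop synchronised bursting within two to three weeks, well inside your schedule, and five bursts a minute is ordinary for them. They can also excite motor neurons through glutamatergic synapses, so even human spikes may follow a rat rhythm. Because both genotypes get the same rat cells, this could produce matching figures while hiding a real SOD1 effect.

You could therefore conclude only that the mixed cultures have similar activity. You could not report these figures as motor neuron baselines, or say that mutant SOD1 leaves firing unchanged. I would replace the cortical cells with passaged astrocytes verified to be neuron-free, and include support-cell-only wells. If you keep the present mixture, rat-only wells will show whether it can generate this activity, but cannot simply be subtracted. You would need recordings from identified human cells, such as patch clamp under synaptic blockade, to establish their intrinsic firing.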